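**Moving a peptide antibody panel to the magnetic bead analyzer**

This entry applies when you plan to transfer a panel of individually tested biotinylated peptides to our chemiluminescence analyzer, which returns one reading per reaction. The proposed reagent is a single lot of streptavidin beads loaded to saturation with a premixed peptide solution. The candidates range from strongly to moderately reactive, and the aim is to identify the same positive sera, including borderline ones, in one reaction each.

Load the beads with your most reactive peptides, and compare them with single-peptide beads before adopting the reagent. In ELISA wells, peptides that split a saturating total usually yield less signal than a serum's best peptide alone, and some positives disappear. My own suspicion is that antibodies get fewer chances to hold on with both arms, and I would anticipate similar trouble on a shared bead. Laboratories do not all see the same outcome, so the comparison decides.

1. **Rank the peptides individually and shortlist the strongest.** Spend most of your effort here, as strong mixtures find many more positives in wells than moderate mixtures do.
2. **Prepare mixed and single-peptide beads at the same total loading.** Use equimolar shares in the mixture, and take the total from the beads' binding capacity. Each of N peptides is then supplied at 1/N of its individual amount.
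3. **Assemble about 15 positive sera and a set of negatives.** Include borderline and single-peptide reactors, since bright sera can lose signal without changing their result.
4. **Run all preparations with identical detection.** Keep bead quantity, serum dilution and conjugate constant so that you are comparing only the coating.
5. **Give each format its own cutoff at matched specificity.** The negatives may put the mixture's threshold higher, which also removes positives.
6. **Count lost positives for every antibody class you will report.** Success with IgG does not establish success with another class.
7. **Revise and retest.** Use fewer or stronger peptides if needed sera are missed. Accept a moderate peptide only if it recovers more positives than it costs.
8. **Confirm with independent sera.** The samples used to choose a mixture can flatter it.

Release the mixed beads when they retain the required positives through step 8, and run one peptide per reaction until then.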